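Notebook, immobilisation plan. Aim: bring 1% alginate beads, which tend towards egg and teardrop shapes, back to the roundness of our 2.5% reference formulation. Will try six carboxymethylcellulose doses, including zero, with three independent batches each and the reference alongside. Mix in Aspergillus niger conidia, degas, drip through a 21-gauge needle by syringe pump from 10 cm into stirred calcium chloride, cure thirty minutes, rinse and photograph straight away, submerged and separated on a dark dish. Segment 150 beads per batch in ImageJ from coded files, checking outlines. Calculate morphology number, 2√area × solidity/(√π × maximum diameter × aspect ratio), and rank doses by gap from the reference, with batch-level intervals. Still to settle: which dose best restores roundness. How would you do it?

The first thing I want to know is whether the score could reward the wrong bead. It amounts to equivalent circular diameter divided by maximum diameter, multiplied by solidity and divided by aspect ratio. A circle scores one, an egg loses through elongation, and a teardrop loses further if its neck is concave. Elongation is counted twice in effect, but in the direction I want. The score is also dimensionless, so a dose that merely makes larger drops gains nothing.

Could the outlines all be accurate and the ranking still mislead? A flattened bead lying on its face would look circular from above. However, the stated defects are eggs and teardrops, which generally settle on their sides and show their long axes. Adding carboxymethylcellulose also raises viscosity, which should resist flattening on impact. Hidden discs therefore seem unlikely to decide the ranking. High doses might produce tails instead, but the score would catch those.

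I also wonder about changes after formation. Carboxymethylcellulose may leach or alter swelling, and fungal growth could eventually distort the surface. Neither should matter much after a fixed thirty-minute cure and immediate photography, well before the conidia germinate. Submerging and separating the beads avoids drying and merged outlines, while checking the segmentation guards against losing faint tips. A different drop height might favour another dose, but the aim is to match the reference on this apparatus, and both it and the zero dose are run alongside.

I would go ahead as planned and choose the dose with the smallest gap from the reference, treating doses that the batch-level intervals cannot separate as tied. I am fairly confident that the risk of a misleading ranking is low, because the measurement responds directly to the defects being corrected.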